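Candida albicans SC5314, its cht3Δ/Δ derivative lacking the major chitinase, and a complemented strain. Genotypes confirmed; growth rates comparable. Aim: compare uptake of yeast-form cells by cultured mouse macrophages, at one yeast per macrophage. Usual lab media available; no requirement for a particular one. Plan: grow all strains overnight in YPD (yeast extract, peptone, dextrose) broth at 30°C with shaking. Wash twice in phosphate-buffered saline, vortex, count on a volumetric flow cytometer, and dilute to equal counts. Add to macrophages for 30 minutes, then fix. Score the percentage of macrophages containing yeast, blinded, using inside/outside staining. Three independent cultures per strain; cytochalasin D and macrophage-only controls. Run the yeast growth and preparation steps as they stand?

Overnight YPD at 30°C should give you mostly yeast-form cells, and comparable growth rates make a large difference in culture phase unlikely. Thirty minutes with macrophages leaves little time for germ tubes to grow, while your staining and cytochalasin D control separate binding from uptake.

The counting step needs more thought. Washing, vortexing and counting events works for SC5314 because daughters detach from their mothers, so one event is roughly one yeast. That detachment depends on chitinase digesting the septum, and Cht3 is the main enzyme responsible. Your mutant can therefore grow at a normal rate while remaining in chains or clusters, and vortexing is unlikely to break a chitin connection.

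The cytometer would count each cluster as one event. If clusters averaged four cells, equal event counts would deliver four times as many mutant yeast, as larger targets that may settle faster and be harder to engulf. Correcting to equal cell numbers would instead give a quarter as many particles, so fewer macrophages would meet one. Either could shift your percentage without any change in recognition. Complementation would not resolve this, because it should restore separation too.

You therefore need comparable particles before counting. Gating on singlets leaves the clusters in the tube, and added chitinase could alter the very surface you are comparing. Mild sonication may help, although intact septa can resist it. Since you are not tied to YPD, growth conditions are also worth using: medium and growth phase influence wall remodelling and separation, so another medium may leave fewer attached cells. That needs testing, and because medium also affects the surface, all strains must share it.

I would not run the preparation as it stands. First grow the three strains in YPD and in a defined medium such as yeast nitrogen base with glucose, and count cells per particle under the microscope, with and without brief sonication. Adopt the gentlest preparation that gives similarly high proportions of single yeast in all three, and only then count and dilute. If that involves sonication, confirm that viability is preserved. If the mutant stays clustered throughout, enrich single cells from every strain by size before the assay, since otherwise you would be comparing uptake of clusters with uptake of individual yeast.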